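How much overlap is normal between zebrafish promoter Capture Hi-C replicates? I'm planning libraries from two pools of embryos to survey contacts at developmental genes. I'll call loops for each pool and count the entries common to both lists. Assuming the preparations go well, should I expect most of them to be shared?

Replicate peaks often land on nearby fragments in mouse and human data, so counting identical entries underestimates reproducibility. Exact overlap there ranges from below a tenth (ChiCMaxima) to about half (GOTHiC), which is no ranking of quality.

Treat that as a risk to test in zebrafish, especially as labs report differing results. Allow same-bait matches within 20 kb, which recovers only some calls and cannot pinpoint enhancers. Repeat with one list shuffled, keeping calls per bait and their distance distribution. Use the narrowest window holding most of the above-chance gain, and stay exact if no clear gain appears.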